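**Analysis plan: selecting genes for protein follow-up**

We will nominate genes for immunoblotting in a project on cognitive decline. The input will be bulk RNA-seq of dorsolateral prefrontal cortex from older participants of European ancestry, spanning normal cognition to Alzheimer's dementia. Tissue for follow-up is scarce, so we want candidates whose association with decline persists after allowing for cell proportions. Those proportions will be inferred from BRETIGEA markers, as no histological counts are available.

**Default model.** Expression will be regressed on rate of decline, age, sex, RNA quality, batch and five cell scores: neuronal, astrocytic, oligodendrocytic, microglial and endothelial. The oligodendrocyte progenitor (OPC) score will be withheld unless it qualifies below.

**Rationale.** In this tissue and population, the package's OPC markers share little variation. Their median correlation is approximately 0.1, compared with approximately 0.4 to 0.8 for each other type. Entering all six scores would make candidates appear cleared of OPC confounding on the strength of an unreliable covariate. The markers may follow OPCs poorly, or OPC abundance may be too uniform to register above noise. Neither explanation has been tested.

**Marker agreement.** Before any association testing, we will calculate the median Pearson correlation over all pairs of each type's 100 highest-ranked markers. Expression-matched random genes will be treated identically as a reference.

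**Score stability.** We will generate 100 sets of composition estimates, each from a random 25 of every type's 250 highest-ranked markers. Using equal numbers avoids handicapping any type. Estimates will then be correlated between sets, separately for each type.

**Interpretation.** These diagnostics address internal consistency only. We will not report a pass as validation of accuracy or a failure as evidence for either explanation. Five-type adjustment has precedent, but its advantage over six-type adjustment for identifying genes has not been demonstrated. If OPCs are omitted, the candidate table will state that true differences in their abundance remain unaccounted for.

**Decision rule.** OPCs will qualify if their marker correlation reaches a guide value of about 0.4, lies well above the reference, and is accompanied by stability comparable to that of the other types. In that event we will use six scores, and in any other event five. We will lock the model at that point and select genes for immunoblotting from its results.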